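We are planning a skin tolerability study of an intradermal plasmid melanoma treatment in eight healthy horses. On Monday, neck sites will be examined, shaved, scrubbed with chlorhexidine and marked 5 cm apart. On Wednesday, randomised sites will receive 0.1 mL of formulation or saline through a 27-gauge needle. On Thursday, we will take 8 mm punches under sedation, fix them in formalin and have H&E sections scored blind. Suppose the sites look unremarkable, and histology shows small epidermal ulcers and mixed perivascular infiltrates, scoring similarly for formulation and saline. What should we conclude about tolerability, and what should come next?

Similar scores would suggest that the formulation adds little at 24 hours, but ulcers at saline sites need explaining first. Saline is an unlikely cause, and a 27-gauge needle should leave a narrow track with modest inflammation. Spread of 0.1 mL across 5 cm is implausible, and a systemic response would hardly produce focal ulcers. Punching and processing can tear off epidermis, but cannot create a bed of fibrin and neutrophils.

Your saline sites are, however, some way from normal skin, because they too were shaved and scrubbed. A razor can leave abrasions that are hard to see, especially on pigmented skin, and chlorhexidine may irritate them further. Three days is short enough for both the defects and their infiltrates to persist. I think preparation is the likeliest cause, although your design cannot separate it from injection because every biopsy has had both.

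The risk is that this background injury fills the lower part of your scoring scale and hides a mild formulation reaction. Randomisation and blinding keep the comparison fair without restoring that sensitivity. Some perivascular cells may also be normal for these horses, and you would have no baseline to show it.

I would report no visible reaction and no detectable histological excess over saline at 24 hours, with mild irritation unresolved. Then repeat the comparison on fresh sites in a few of the horses, replacing shaving and scrubbing with guarded clipping and a gentle wipe. Include two uninjected biopsies per horse, one from untouched skin and one prepared the original way three days earlier. Ulcers confined to the shaved, scrubbed skin would identify preparation as their source.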